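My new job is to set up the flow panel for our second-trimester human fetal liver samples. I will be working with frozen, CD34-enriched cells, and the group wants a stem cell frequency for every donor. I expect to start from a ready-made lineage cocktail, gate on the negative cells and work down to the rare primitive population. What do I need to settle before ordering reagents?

First I must make sure the cocktail contains neither CD66c nor CD33. Both are widespread on CD34+ cells in this tissue at this stage, so dumping on either would throw out much of the population I am supposed to measure. Stem cells might go with it, and a positive stain would not tell me that a cell is committed to the myeloid lineage.

I can find my target directly as live singlets that are CD34+, CD38−, CD45RA−, CD90+ and CD49f+. I would still like to see CD66c and CD33, so each gets its own detector, with Fc block and a titration. I will need fetal cells for fluorescence-minus-one tubes, since the biggest peak could well be positive.

Should anyone want those markers dumped later, I can count how many phenotypic stem cells each gate, and the pair together, would cost. I would agree only to a negligible loss, repeated in another donor and backed by recovery from a small trial depletion. I will order a cocktail without them and buy the two conjugates separately.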